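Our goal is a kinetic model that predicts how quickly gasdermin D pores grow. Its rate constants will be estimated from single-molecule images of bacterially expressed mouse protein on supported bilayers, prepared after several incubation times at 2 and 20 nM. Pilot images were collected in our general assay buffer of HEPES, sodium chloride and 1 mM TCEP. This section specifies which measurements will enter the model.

Collect the model's input without TCEP or any other reductant, exchanging the protein and caspase stocks as needed. Millimolar reductant can suppress stable membrane binding at low nanomolar concentrations, so the pilot sizes could yield rates describing only leftover protein. Compare dilution-corrected spots per area before fitting sizes or rates. Since experience elsewhere is mixed, verify the loss with matched 1 mM TCEP samples at both concentrations. Before protecting cysteines, test for existing S-acylation by blocking free thiols and capturing those that hydroxylamine exposes, because bacterial protein can carry it.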